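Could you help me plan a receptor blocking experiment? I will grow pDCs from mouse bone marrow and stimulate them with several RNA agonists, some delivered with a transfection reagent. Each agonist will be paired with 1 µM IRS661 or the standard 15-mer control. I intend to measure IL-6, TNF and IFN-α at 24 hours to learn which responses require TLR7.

Start with an equimolar, fully phosphorothioated scramble of IRS661 as your control. At your dose, the 15-mer itself triggers strong IL-6 and moderate IFN-α in C57BL/6 pDC cultures. It also increases virus- or polyU-induced IL-6, which would exaggerate apparent blockade. Agonist-driven IFN-α hardly moves, so checking only that misses the trouble.

The scramble isn't guaranteed to be silent either. Run it beside vehicle and the 15-mer, with and without each agonist, including transfection reagent in the corresponding agonist-free wells. Adopt it only if all three cytokines stay at vehicle levels throughout.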